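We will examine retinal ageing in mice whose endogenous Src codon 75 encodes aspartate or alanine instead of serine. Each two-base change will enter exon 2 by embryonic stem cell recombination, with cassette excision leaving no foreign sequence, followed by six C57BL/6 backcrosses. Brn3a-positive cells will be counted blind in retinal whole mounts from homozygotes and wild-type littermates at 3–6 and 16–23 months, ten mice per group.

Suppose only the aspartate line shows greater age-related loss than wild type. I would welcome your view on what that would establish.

One thing to weigh is whether the edit changes the amount of Src as well as its behaviour. You are altering two bases at the native locus and leaving no cassette, so the promoter, copy number and untranslated regions are preserved. A substantial dosage change would need disturbed splicing or protein turnover. Neither is especially likely from one substitution in Src's flexible unique domain, and the alanine line partly controls for editing that codon. A retinal immunoblot would check it. Even altered turnover would be a consequence of the substitution, affecting the mechanism rather than the genetic conclusion.

Residual stem cell DNA is another possibility. Six backcrosses leave roughly 1–2% of unlinked donor genome, which is distributed among littermates independently of Src genotype. A linked segment of perhaps a few tens of centimorgans will travel with the mutation, but the alanine line should carry a broadly overlapping segment if it came from the same cells. A passenger would have to be unique to the aspartate line and affect retinal ageing specifically, which is possible but unlikely.

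Your older window also spans seven months. If normal loss is very roughly 1% a month, a two-month imbalance would contribute about 2%, small beside an excess loss of 10–20%. Littermate matching should keep it smaller still.

Assuming the genotype-by-age comparison supports the difference, you would have good evidence that Src S75D increases age-related loss of Brn3a-positive retinal ganglion cells, while S75A has no detectable detrimental effect. The young counts distinguish this from a developmental deficit. It would support a role for sustained Ser75 phosphorylation, although aspartate is an imperfect mimic, and it would not establish that this phosphorylation drives normal ageing or acts within the ganglion cells themselves. A second marker such as RBPMS, or axon counts, would let you extend the claim from loss of Brn3a-positive cells to cell death.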